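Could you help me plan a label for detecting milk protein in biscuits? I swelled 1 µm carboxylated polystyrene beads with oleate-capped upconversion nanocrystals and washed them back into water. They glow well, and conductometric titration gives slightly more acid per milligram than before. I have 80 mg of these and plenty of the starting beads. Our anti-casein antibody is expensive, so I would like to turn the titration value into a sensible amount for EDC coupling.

Before committing any antibody, measure how much amine the loaded beads can actually couple. Oleate-capped quantum dots collect at the surface of such beads, where they probably bind and block carboxyls. Their oleate seems to add groups that protons reach but larger molecules cannot, so titration can climb while capacity drops to about a third. The evidence is narrow and your crystals are a different material, but they carry the same coating. Neither your titration nor a value for the starting beads is a safe guide.

1. Set out replicate portions of about 5 mg of loaded beads, starting beads and beads swollen in solvent alone. Give each a partner that receives no EDC.
2. Activate for one hour with excess EDC/sulfo-NHS in MES at pH 5.
3. Move the beads into phosphate at pH 8 and leave them overnight with N-APPA, an amine carrying a pyridyl disulfide. Include a higher dose to confirm saturation.
4. Wash out all free reporter, then add about 4 mM TCEP for 45 minutes to release 2-thiopyridone.
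5. Spin down, wash twice, and pool the cleavage supernatant with both washes. Read this liquid at 343 nm, where suspended beads would otherwise scatter and absorb.
6. Calculate capacity in nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm and m is bead mass in mg.

The no-EDC tubes reveal reporter that merely stuck, and the solvent-only beads separate the effect of swelling from that of the crystals. Electron microscopy, if available, will show where the crystals sit. A less negative zeta potential is a warning, although a steady one proves nothing.

Treat the loaded beads' result as an upper limit. An antibody reaches far fewer sites than this small reporter, so choose its input from a separate small-scale dose series.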